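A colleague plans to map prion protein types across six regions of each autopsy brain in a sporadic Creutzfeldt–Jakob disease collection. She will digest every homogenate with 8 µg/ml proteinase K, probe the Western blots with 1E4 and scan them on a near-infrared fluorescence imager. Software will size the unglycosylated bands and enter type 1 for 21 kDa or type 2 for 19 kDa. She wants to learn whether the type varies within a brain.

The digestion has to change for this map to mean anything. In human autopsy brain treated with 5–10 µg/ml proteinase K, 1E4 shows type 1 protein at about 19 kDa. The familiar 21 kDa band dominates only above 25 µg/ml. Abnormal protein that is largely protease-sensitive can also appear near 19 kDa. Although one expects incomplete digestion to leave a larger fragment, here it gives an apparently smaller one. The imager reads the same membrane that film would, so the software could size every band accurately and still label type 1 regions as type 2.

I recommend this procedure.

1. Digest all regions at 50 µg/ml for one hour at 37 °C.
2. Carry known type 1, known type 2 and non-CJD brain through each run, and probe a duplicate blot with 3F4.
3. Match the loads and scan settings. Require 21 kDa from the type 1 control, 19 kDa from the type 2 control and no band from non-CJD brain. If any fails, suspend typing and find the fault.
4. Have the software record the dominant unglycosylated band. A lone 21 kDa band means type 1, while a strong 19 kDa band with either antibody now supports type 2.
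5. Repeat at 50 µg/ml any pilot sample called type 2 with 1E4 at 25 µg/ml or less. Retain the call if 19 kDa stays dominant, change it to predominantly type 1 if 21 kDa takes over, and remove it if the signal vanishes.
6. Follow up blank regions, because the stronger digest destroys protease-sensitive abnormal protein. Histoblot frozen sections using thermolysin at 150 µg/ml for one hour at 70 °C, with 3F4 and non-CJD tissue alongside. This detects abnormal protein without typing it, so mark regions that stain as positive and untyped.

With these changes, the survey should go ahead.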